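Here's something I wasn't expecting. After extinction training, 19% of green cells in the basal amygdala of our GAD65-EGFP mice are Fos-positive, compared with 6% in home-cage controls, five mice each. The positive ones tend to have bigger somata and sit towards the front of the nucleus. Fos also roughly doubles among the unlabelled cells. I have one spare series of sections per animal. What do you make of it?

My best guess is that many of those Fos-positive green cells are principal neurons. Although GAD65-EGFP labels interneurons in cortex, a sizeable minority of green cells in the basolateral amygdala appear to be excitatory, so check this in your line. It would fit the large somata, anterior position and rise among unlabelled cells. The next candidate is CCK basket cells, which are also large and are plausible players given the role of CB1 receptors in extinction.

Selectivity isn't established yet, either. A threefold rise against a doubling in unlabelled cells could reflect general activation, and home-cage controls can't separate extinction from fear retrieval, tones or handling.

Before using the spare series, I'd get three things from your existing images:

- Compare the green and unlabelled Fos fractions within each mouse, then test whether their ratio differs between groups, keeping the mouse as your unit.
- Measure Fos-positive and Fos-negative green somata at matched rostrocaudal levels, blind to group. The anterior basal nucleus is magnocellular, so size and position could be one observation.
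- Express Fos as a fraction of green cells at each level, and see whether unlabelled cells share the anterior bias. If so, the effect is probably regional.

Size can't settle identity, so I'd stain the spare series for Fos, the principal neuron marker CaMKII and pro-CCK alongside GFP, processing all ten mice together. With only three channels, keep CaMKII. Optimize on other tissue first, because somatic CCK staining can be weak. The useful readout is the Fos-positive fraction within each cell type, since an abundant type can dominate the Fos population without being preferentially recruited.

Hold back one or two anterior sections per mouse. If the large cells carry neither marker, use those for Slc17a7 and Gad1/Gad2 in situ hybridization to establish whether they are excitatory or inhibitory.

For the next cohort, add conditioned mice given only brief retrieval and unconditioned mice given the same tones, all perfused about 90 minutes after session onset. Greater recruitment after extinction than in either control would give you a good reason to start recording from these cells.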